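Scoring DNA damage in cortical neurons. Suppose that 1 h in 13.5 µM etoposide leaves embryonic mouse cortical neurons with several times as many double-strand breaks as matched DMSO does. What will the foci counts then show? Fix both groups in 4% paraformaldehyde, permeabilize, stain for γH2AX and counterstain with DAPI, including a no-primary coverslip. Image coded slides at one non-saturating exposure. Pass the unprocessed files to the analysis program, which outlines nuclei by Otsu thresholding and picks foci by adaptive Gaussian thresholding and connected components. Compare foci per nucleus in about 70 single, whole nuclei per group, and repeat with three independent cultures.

The etoposide-treated neurons will show clearly more γH2AX foci per nucleus than the DMSO controls, probably severalfold more, in each of the three cultures. H2AX is phosphorylated around a break within minutes, so an hour is ample for foci to form. Most control nuclei should have none or a few.

Could the automated thresholding create or hide that difference? Both groups share the staining, exposure and algorithm, so background specks should add roughly similar counts to each. Merging of neighbouring foci mostly affects crowded nuclei, so it would trim the treated count. To erase a severalfold rise, though, most foci would have to fuse, which is unlikely after this short, moderate dose, especially with a local threshold that picks out each spot against its surroundings. These errors may compress the ratio somewhat, but the increase will remain obvious.

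Report the mean for each culture and compare the three matched pairs, treating the counts as a relative measure of damage.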